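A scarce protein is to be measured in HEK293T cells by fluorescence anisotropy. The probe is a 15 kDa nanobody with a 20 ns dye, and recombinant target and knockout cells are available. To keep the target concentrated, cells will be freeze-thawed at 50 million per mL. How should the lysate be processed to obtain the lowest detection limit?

The plan infers an amount from an indirect score while concentrating everything else in the sample too. If any of that material also raises the score, it will be mistaken for the quantity sought. Dopamine transporter scans suffer similarly: after scaling to a standard template, small heads yield higher binding scores for purely geometric reasons.

Here the extra contribution may come from DNA and RNA, which are suspected of slowing the probe by increasing viscosity. In theory, making its rotation time half as long again lifts the free reading from 0.12 to 0.16. That would imitate binding and use up part of the assay's range.

Soluble nucleic acids survive hard centrifugation, so even a clear supernatant should have been digested before its background is attributed to scatter. Lyse in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Incubate with a Benzonase-type nuclease for 90 minutes at 37 °C, and spin at 20,000 × g for 20 minutes at 4 °C. Calibrate in identically digested knockout lysate, and calculate 3.3σ/slope from the digested blanks.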